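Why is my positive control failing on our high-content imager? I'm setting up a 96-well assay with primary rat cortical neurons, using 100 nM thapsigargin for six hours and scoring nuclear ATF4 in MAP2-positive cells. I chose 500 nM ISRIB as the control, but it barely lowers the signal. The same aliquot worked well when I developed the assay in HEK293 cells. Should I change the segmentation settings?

Your settings may be fine. ISRIB can leave ATF4 nearly intact in these neurons while partly restoring translation. Use 2 µM GSK2606414, a PERK inhibitor, as your ATF4 suppression control. Then rescore your existing images for MAP2-negative nuclei, where ISRIB should lower ATF4. To judge its activity in neurons, label at five hours with 50 µM homopropargylglycine for 30 minutes in methionine-free medium, click on a dye, and look for recovery over thapsigargin alone. Include vehicle and cycloheximide wells. Experience varies between labs, so confirm this on one plate first.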